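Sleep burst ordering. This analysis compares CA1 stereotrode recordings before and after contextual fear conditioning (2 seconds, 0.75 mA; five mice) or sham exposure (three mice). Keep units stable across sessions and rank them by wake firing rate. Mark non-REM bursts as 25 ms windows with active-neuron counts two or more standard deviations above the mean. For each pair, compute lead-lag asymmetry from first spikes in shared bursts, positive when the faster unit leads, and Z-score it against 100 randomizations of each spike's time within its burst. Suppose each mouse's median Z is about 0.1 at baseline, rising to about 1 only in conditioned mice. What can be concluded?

Your score passes from sorted spikes to shared bursts, then to first spikes, and finally to Z. Keeping only first spikes favours faster cells, because more spikes give more chances to be early. However, your randomization preserves each cell's count in each burst, so the null has the same advantage, provided you reselect first spikes after shuffling. That holds even if rates change, and the near-zero baseline is reassuring.

The shuffle does discard tight spike clusters within a cell, so conditioning-induced changes in clustering could shift Z. That would need a large change differing systematically between fast and slow cells, which is less likely than a timing shift. Shuffling only first spikes among the participating cells would not be a fair check, since it loses the count correction, but restricting to bursts where both fire once would be.

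Finally, Z grows roughly with the square root of the number of shared bursts. Turning 0.1 into 1 would take about a hundredfold more, far beyond plausible extra sleep.

You can conclude that conditioning is followed by a stronger tendency for faster-firing CA1 units to lead slower ones in non-REM bursts, beyond what spike counts predict. It is a modest, population-wide shift, and doesn't by itself show that the ordering encodes or consolidates the memory.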